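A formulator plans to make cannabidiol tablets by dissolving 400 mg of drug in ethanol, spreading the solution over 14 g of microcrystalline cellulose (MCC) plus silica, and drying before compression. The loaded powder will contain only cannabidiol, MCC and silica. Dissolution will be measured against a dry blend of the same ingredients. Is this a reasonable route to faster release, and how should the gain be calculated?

Drug appears in a dissolution sample only after it has both dissolved and escaped its carrier. Solvent loading can alter either step, which is why high solubility or low crystallinity alone cannot establish speed. The useful quantity is release at a fixed time relative to an untreated blend:

Gain = percentage released from the loaded preparation ÷ percentage released from the dry blend.

This ratio falls below one when ezetimibe and surfactant are dried onto croscarmellose and MCC together. In that system, the remedy is to keep MCC out until drying is finished.

Here, however, the drug is cannabidiol, the carrier is 14 ÷ 0.4 = 35 parts MCC plus silica, and there is neither surfactant nor croscarmellose. That combination releases roughly twice as fast as its dry blend, and retains an advantage after compression. The ezetimibe slowdown gives no reason to change it.

Since labs obtain different results with different formulations, confirm the gain through the planned comparison, in triplicate at 10 and 45 minutes. Go ahead and dry the cannabidiol onto the MCC and silica.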